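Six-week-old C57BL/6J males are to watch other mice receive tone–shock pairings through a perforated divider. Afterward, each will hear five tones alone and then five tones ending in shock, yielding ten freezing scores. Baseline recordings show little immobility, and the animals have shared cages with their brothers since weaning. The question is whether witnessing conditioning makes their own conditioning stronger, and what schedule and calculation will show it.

Each score is F = 100 × immobile seconds ÷ scored seconds. The denominator is 30 for a tone alone and 28 for a pairing, which excludes the shock. Because the first paired shock follows the sixth score, trials 1–6 reflect socially acquired fear, while trials 7–10 reflect direct acquisition.

Define the boost as B = mean observer F − mean control F over trials 7–10. Controls share the observers' housing and priming, but their demonstrators receive only tones.

One might try to enlarge B by isolating observers to sharpen their social interest. Yet isolation beginning only 24 hours before observation lowers their freezing during acquisition. Subtracting isolated controls cancels that loss only if controls lose equally, which cannot be assumed. The schedule must therefore preserve familiar company.

First, keep the brothers in stable groups of about four for two to four weeks, separate from demonstrators. Transfer each whole group to a clean cage 24 hours before starting.

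Second, give each observer five minutes in the chamber with one unsignaled priming shock of 0.5 mA for two seconds.

Third, show him two demonstrators receiving ten 30-second tones that end in shock, one every 120 seconds. Waiting brothers stay outside the room so that they cannot learn from distress calls.

Fourth, return him to his brothers for the night, and repeat the demonstration the following day.

Finally, allow only about 15 minutes alone in a clean cage before the ten test trials.

Since F cannot exceed 100, pilot a shock level that leaves room for a difference. Since distress also raises freezing without association, include a group whose demonstrators receive unpaired tones and shocks.

The housing premise rests on little evidence, has no known mechanism, and may not hold in other strains. To verify it, run both housing conditions and test whether B(grouped) − B(isolated) differs from zero.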